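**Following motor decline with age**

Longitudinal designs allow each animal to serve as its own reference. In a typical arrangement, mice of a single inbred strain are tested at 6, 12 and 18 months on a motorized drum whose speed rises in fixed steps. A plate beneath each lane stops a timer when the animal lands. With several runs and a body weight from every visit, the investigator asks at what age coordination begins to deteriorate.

The timer accumulates seconds from two activities. A mouse first walks on the drum, and may then clasp it and revolve with it. The plate cannot tell these apart. An older mouse that steps normally but lets go sooner will therefore appear uncoordinated. Ending runs at the first revolution creates the opposite error by concealing a real decline in holding on.

At every age, observe or film each run through to the landing or time limit. Record its duration, the time of the first full passive revolution and the number of revolutions. Time up to that revolution is walking time, and the rest is remaining time, which is zero without a revolution. Identify runs that lack revolutions or reach the limit.

Analyze all four measures by age and sex, allowing for repeated observations, and bootstrap whole animals if zeros abound. Mean changes in the two phases add to the overall change. Shrinking walking time fits declining coordination. Loss of remaining time with fewer revolutions suggests changes in grip, motivation or weight, which need separate checks. Describe walking as stable only when its confidence interval excludes an appreciable decline. Where only plate readings survive, report reduced performance and state that coordination, grip and motivation cannot be distinguished.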